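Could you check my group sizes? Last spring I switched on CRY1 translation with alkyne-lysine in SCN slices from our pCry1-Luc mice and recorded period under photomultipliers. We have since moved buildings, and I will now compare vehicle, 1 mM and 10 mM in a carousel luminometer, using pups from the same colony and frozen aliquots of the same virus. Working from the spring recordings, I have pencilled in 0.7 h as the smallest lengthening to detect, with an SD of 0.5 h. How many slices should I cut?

You can plan directly from your spring recordings. Borrowed effect sizes become misleading when the reporter line changes in a way that touches the protein being manipulated. PER2::Luc, for instance, makes a fusion of a CRY1 binding partner, and that line appears less responsive to added CRY1 than pCry1-Luc. Both of your experiments use one pCry1-Luc colony, so PER2 is native throughout and there is no line difference to correct.

For two comparisons against vehicle at 80% power, each group needs about 19 × (SD/effect)² + 1 slices. Your figures give 19 × (0.5/0.7)² + 1, which rounds up to 11. Add about a quarter at 10 mM, where damping can leave a slice without a measurable period. That makes 11 for vehicle, 11 for 1 mM and 14 for 10 mM, or 36 altogether.

Spread each litter across the groups, record a baseline for every slice, and fit the treated period over several cycles. Finish with a washout to confirm reversal, and report any slices you could not fit.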